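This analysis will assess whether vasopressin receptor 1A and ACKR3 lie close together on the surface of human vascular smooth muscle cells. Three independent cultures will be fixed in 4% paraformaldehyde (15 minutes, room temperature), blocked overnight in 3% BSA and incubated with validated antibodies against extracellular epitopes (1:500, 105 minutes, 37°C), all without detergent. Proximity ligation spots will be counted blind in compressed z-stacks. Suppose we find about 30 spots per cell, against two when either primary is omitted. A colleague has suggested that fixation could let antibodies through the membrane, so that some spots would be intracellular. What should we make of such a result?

Proximity ligation produces a spot only when two antibody-bound targets lie within roughly 40 nm of each other, and when the DNA-linked probes, ligase and polymerase all reach that site. Paraformaldehyde cross-links proteins while leaving membrane lipids largely in place, which is why brief fixation without detergent is commonly used for surface staining.

Fixation can leave some breaches in the plasma membrane, so we have considered what an intracellular spot would require. In receptors held in endosomes, the Golgi or the endoplasmic reticulum, the normally extracellular epitopes face the organelle's lumen. Both primaries and every subsequent reagent would therefore have to cross two unextracted membranes. This may happen in an occasional damaged cell, but it is very unlikely to supply most of a signal fifteen times background across three cultures. Although compressed stacks discard depth, the restricted access of the reagents already provides the localisation.

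We will therefore read about 30 spots per cell, against two with either primary omitted, as good evidence that vasopressin receptor 1A and ACKR3 lie close together on the cell surface. We will report the mean count for each culture beside its controls, treating the three cultures as the independent replicates. The finding will be described as proximity, consistent with a shared complex, since the assay's range does not require direct contact. The possibility of leakage calls for no change to the protocol.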